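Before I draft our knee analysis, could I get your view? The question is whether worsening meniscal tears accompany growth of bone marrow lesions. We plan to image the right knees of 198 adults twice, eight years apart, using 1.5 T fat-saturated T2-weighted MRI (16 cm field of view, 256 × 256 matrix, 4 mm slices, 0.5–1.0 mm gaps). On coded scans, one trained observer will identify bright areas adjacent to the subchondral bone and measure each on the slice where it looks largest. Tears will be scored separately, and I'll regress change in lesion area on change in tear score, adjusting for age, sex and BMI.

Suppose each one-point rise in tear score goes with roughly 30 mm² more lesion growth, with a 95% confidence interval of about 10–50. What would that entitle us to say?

You could say that worsening meniscal tears accompany greater bone marrow lesion growth over eight years: about 30 mm² more in maximal area per point (95% CI 10–50), adjusted for age, sex and BMI.

Could choosing slices and edges by eye undermine that? It will add error to the areas, but to create this slope the error would have to track tear progression, which is unlikely with coded scans and separate scoring. Random error in your outcome widens the interval without systematically shifting the slope, and your interval already includes that noise and still excludes zero. Both changes span the same period, so write it up as an association, which answers your question.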